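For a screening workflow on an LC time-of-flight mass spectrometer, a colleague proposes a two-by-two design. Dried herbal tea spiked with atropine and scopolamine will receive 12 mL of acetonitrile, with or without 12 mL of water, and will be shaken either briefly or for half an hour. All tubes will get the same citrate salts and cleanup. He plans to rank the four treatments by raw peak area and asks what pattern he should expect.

Expect the tubes without water to give larger peaks than their wetted counterparts. Pesticide experience would favor the wetted, long-shaken treatment, but for tropane spikes in dried herbal tea, an equal volume of water reduces signal in a citrate extraction. The half-hour shake does not close that gap, and a time-of-flight detector is no reason to expect otherwise.

The design will not reveal the cause. Protonated alkaloids might remain in the discarded water layer, or water might extract more material that suppresses ionization. Accurate mass measurement would cure neither. To distinguish them, add blank extracts from every treatment, spiked just before injection. Lower areas for these in the wet treatments indicate extra suppression. A lower ratio of tea-spiked to extract-spiked area indicates extra preparation loss.

I would also add naturally contaminated tea to the wet and dry treatments, as a ranking of spikes cannot rank release from tissue. Proceed with those additions, and build the screen on acetonitrile alone unless the expanded comparison favors water.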